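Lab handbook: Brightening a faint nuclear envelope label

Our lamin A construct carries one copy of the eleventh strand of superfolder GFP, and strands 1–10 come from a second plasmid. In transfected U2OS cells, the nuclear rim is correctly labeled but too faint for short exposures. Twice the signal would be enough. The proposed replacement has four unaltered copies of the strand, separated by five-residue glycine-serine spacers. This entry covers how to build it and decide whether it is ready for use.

Build the array as proposed. Repeats need redesign when a strand works well alone but adds little signal in tandem. That happens with mNeonGreen3A, probably because hydrophobic residues, including its terminal methionines, make the copies stick together. Our strand comes from superfolder GFP, whose native repeats complement well, so there is no reason to trim it or screen variants.

1. Join four native strands with the planned spacers. The spacers give neighboring barrels room to assemble.

2. Fuse the array to lamin A where the single tag now sits. Arrays need a folded partner, and keeping the same position makes the comparison fair.

3. If the repetitive DNA cannot be synthesized, double a shorter unit by successive BglII/BamHI ligations. The junction encodes glycine and serine, so it can form part of a spacer.

4. Prepare matching single-copy and intact superfolder GFP fusions. Express a reference fluorophore from the transcript of each of the three constructs to correct for expression. Put a different marker on the large-fragment plasmid to identify cells that received it.

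5. Transfect with a fourfold excess of large-fragment plasmid, keeping total DNA constant. Extra strands help only if there is enough partner to fill them.

6. In marker-positive cells, calculate brightness B as the median ratio of green signal to reference signal. The gain is B(4)/B(1). Expect roughly two- to threefold, which should meet our need. Falling short of fourfold is normal. Compare B with the intact fusion too, since it provides a fixed benchmark.

7. Confirm that the emission spectrum is unchanged, and inspect highly expressing cells for aggregates. A brighter label is useful only if it still reports the protein's location faithfully.

If these checks pass, adopt the native four-copy array and begin imaging.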